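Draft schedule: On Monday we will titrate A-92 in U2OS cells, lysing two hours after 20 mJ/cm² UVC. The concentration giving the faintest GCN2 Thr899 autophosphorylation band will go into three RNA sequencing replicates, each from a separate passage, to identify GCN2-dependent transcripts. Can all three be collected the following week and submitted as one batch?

Comments: Every replicate inherits a dose chosen from one signal, which may saturate at low activity. A signal with no headroom conceals large changes. Similarly, when kinases run at full speed in a purified β-catenin tagging reaction, so much gets tagged anyway that the stimulatory protein APC seems barely needed.

Thr899 may likewise need little active GCN2, though this is unproven. Minimising it favours doses near 20 µM, which can themselves raise phospho-eIF2α, so you might sequence drug-induced stress three times. Lower doses can block phosphorylation of eIF2α, GCN2's substrate, despite a strong Thr899 band. This isn't seen consistently across labs, so check before booking the batch.

1. On Monday, run vehicle and 1.25 to 20 µM in twofold steps, with and without UVC.
2. Quantify phospho-Ser51 against total eIF2α.
3. Find the lowest dose that prevents induction without elevating unirradiated cells above baseline.
4. Collect all three replicates at that dose, and submit them together.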